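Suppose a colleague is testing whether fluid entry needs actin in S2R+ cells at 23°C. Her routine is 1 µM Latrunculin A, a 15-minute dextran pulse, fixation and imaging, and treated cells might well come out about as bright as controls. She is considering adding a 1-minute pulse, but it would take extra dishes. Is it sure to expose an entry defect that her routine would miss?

Yes. With these cells, this dose and this temperature, a 1-minute pulse reveals the entry defect, which can exceed half. Without it she could wrongly call uptake actin-independent, because the drug also inhibits exit and the retained dextran offsets reduced entry in longer pulses. Even 1 minute is not established to be free of efflux, so she should not call the reading a pure entry rate.

She should run both pulses with 1–2 mg/mL dextran, starting them after 29 and 15 minutes of drug so that exposure totals 30 minutes. If the early deficit fades, she should report entry from the short pulse and measure efflux separately.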